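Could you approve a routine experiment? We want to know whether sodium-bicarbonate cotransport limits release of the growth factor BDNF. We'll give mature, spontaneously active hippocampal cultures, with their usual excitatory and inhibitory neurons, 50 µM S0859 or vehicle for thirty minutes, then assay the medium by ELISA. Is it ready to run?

Not yet, because one subtraction carries the whole conclusion. Anything else an inhibitor touches gets counted under its intended target. Catalase, added to remove honey's peroxide, also weakens another antibacterial ingredient, methylglyoxal, inflating peroxide's apparent share.

Your second ingredient is inhibition. BDNF release follows firing, so disinhibition should raise it and make the transporter look like a brake.

At 50 µM, S0859 can shut off postsynaptic GABA-A responses within minutes while glutamatergic currents persist. Check this in your cultures with focal 30 µM isoguvacine in tetrodotoxin. If conductance drops, add an ELISA group with gabazine titrated to the same block. Add a transporter knockdown too, and claim involvement only if it reproduces the change with GABA-A conductance preserved.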